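Bright dots appear in gently heated yeast as a tagged protein clusters. Yet when researchers burst the cells and centrifuge out the granules, that protein can be missing while familiar granule markers remain. Its grip is probably too weak to survive the procedure unless the cells are chemically fixed first.

Hybrids of RNA and DNA can go missing too. Antibodies find them in purified yeast DNA at a steadily active gene, but can miss them at one just switched on, probably because those hybrids collapse during extraction. Both methods report only what endures the journey to the detector.

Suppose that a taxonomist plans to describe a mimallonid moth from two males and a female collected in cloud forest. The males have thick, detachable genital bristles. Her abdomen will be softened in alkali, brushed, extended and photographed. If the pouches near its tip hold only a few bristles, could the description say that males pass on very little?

Those pictures would also show only the survivors of a preparation. The pouch walls persist, like the sturdy markers and stable hybrids, but say nothing about loose contents. Female mimallonids can carry pouches full of apparently male-derived bristles, and extension can expel most of them. Observations are too few to say how often, but a nearly empty pouch could have been full minutes earlier, so the claim would be unsafe.

Where the yeast biologist uses fixative, the taxonomist needs an earlier photograph. The tip should be imaged from above and below while retracted, before any brushing or flushing. It can then be extended slowly, with escaping bristles saved for comparison with the males', and imaged again. If anything has changed, both states should be published.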